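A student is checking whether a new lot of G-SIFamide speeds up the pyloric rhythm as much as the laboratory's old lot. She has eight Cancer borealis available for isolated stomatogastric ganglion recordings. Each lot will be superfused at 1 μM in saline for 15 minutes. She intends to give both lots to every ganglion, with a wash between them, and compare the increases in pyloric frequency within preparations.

**Question 1. When does an earlier G-SIFamide application spoil a later measurement?**

Trouble follows exposure to 1 μM peptide in hemolymph or 10 μM in saline. Either leaves the gastric mill rhythm, recognized by prolonged inferior cardiac neuron bursts, very hard to evoke for hours despite washing. Pyloric acceleration survives and gives a false impression of recovery. A gastric mill comparison involving those treatments therefore needs separate ganglia, each exposed once.

**Question 2. Does the student need separate ganglia for her two lots?**

No. Both applications are 1 μM in saline, which produces no detectable desensitization. She is also measuring the pyloric response, which persists even after the stronger treatments. Her paired design is appropriate, and splitting the ganglia into two groups would only add differences between animals to the comparison.

**Question 3. How should she run and analyze the experiment?**

1. Randomly assign four ganglia to receive the old lot first and four to receive the new lot first.
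2. Desheath each ganglion, cut its descending inputs, and let it rest for 30 minutes.
3. Record a saline baseline, holding temperature and flow steady throughout.
4. Superfuse the first lot for 15 minutes, and measure pyloric frequency in a window chosen beforehand, such as the final five minutes.
5. Wash with saline for 60–90 minutes, and confirm that frequency has settled near its starting value.
6. Record a new baseline, then apply and measure the other lot identically.
7. Subtract the preceding baseline from each frequency in peptide. For every ganglion, calculate d = increase with new lot − increase with old lot.
8. Report mean d with its 95% confidence interval, mean d ± 2.365 × s/√8, where s is the standard deviation of the eight differences.

She can treat the lots as interchangeable for this response if the whole interval lies within a tolerance she set in advance.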